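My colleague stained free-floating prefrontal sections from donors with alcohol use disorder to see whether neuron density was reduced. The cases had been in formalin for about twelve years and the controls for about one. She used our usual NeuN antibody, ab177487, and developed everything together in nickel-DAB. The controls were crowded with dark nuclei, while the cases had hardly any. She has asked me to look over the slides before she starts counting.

These slides cannot establish neuronal loss. Rabbit ab177487 handles year-old tissue but tends to fail after five years in formalin. She should restain with mouse ab104224 (Abcam, 1:5,000), which can work after twenty. Both are monoclonal, so only performance in equally old tissue can guide the choice. Experience differs between laboratories, and she should first verify it on her oldest and newest blocks. She also needs controls of similar fixation duration, since storage alone dims NeuN, Nissl and Iba1 and can darken GFAP.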